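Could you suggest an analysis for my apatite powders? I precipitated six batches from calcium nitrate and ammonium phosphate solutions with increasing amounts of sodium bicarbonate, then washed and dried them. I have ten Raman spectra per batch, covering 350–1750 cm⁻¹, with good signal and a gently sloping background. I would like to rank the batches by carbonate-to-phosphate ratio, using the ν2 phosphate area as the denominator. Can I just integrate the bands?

Yes, ordinary integration will serve. The ν2 area needs special handling in bone, where organic matrix produces a shoulder near 393 cm⁻¹. There, one fits four phosphate Gaussians plus an organic one and discards the organic area. Your powders came from inorganic salt solutions, so they contain no collagen to produce that shoulder. An organic component would have nothing to describe and could take up real phosphate signal.

Here is how I would proceed.

1. Remove cosmic-ray spikes and overlay the batch averages. Confirm that they look like apatite, with the strong ν1 phosphate band near 960 cm⁻¹, and look for residual nitrate or calcite, whose bands lie close to your carbonate band.
2. Draw a straight baseline under ν2 between flat regions on either side. Around 370–378 and 495–505 cm⁻¹ should work, but check by eye.
3. Integrate the whole envelope above that line, including both maxima near 428 and 450 cm⁻¹. Use identical limits throughout.
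4. Measure the carbonate band near 1070 cm⁻¹ with one consistent local baseline and window. It overlaps ν3 phosphate, so treat it as a relative index.
5. Divide the carbonate area by the ν2 area for each spectrum, then report the mean and spread per batch. The ten spectra describe variation within a powder and do not count as independent syntheses.
6. Record the width of ν1 alongside each ratio. Carbonate tends to reduce crystallinity, and relative ν2 area increases as crystallinity declines. Be cautious about small ratio differences between batches with very different widths.
7. Shift the baseline anchors by a few wavenumbers and recalculate. Any batches that change places are too close to rank confidently.

If you later need carbonate in weight percent, calibrate against powders whose content has been measured independently.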